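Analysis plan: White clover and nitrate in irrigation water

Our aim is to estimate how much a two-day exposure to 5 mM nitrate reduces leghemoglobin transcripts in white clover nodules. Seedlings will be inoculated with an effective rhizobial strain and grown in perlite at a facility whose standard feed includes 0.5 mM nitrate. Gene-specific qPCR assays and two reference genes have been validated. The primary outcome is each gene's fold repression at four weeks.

The reference group will receive no nitrate, because even a feed compatible with nodulation may depress leghemoglobin and shrink the estimated effect. All plants will therefore grow nitrogen-free until assignment to two days of 0, 0.5 or 5 mM KNO₃, or matching KCl.

We will calculate repression as normalized expression at 0 mM divided by that at 5 mM. Brief exposure to 0.5 mM can roughly halve these transcripts in Lotus, but clover's sensitivity is uncertain. We will estimate its fractional loss per gene as 1 − (expression at 0.5 mM / expression at 0 mM).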